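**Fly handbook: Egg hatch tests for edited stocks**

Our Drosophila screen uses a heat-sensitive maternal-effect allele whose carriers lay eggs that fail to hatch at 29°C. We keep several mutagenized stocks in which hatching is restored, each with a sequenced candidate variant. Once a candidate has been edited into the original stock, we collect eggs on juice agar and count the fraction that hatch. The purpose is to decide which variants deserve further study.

1. Cool the unedited stock from 29°C in half-degree steps until some eggs hatch, because small improvements show best there and the distance cannot be assumed.
2. Compare edited, unedited and screen-derived stocks together at every step. A true suppressor can look inactive at 29°C once separated from variants that helped it.
3. Measure temperature at the agar, since the useful range may be narrow.
4. Record rescue seen only below 29°C as partial suppression.
5. Drop a candidate only if it fails near the threshold and reverting it in the screen-derived stock changes nothing, because it may need partners.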